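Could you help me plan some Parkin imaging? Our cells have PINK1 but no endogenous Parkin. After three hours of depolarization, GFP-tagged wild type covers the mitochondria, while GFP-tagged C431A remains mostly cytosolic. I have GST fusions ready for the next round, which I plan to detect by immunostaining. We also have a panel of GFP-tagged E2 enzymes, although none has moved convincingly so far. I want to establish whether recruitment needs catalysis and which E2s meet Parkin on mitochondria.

Choose your tags first, because they can reverse the answer. Active Parkin deposits ubiquitin, which PINK1 phosphorylates into more docking sites. C431A lacks that feedback, but GST dimerizes, and each molecule bound to scarce phospho-ubiquitin probably brings its partner along. Expect GST-C431A to accumulate on depolarized mitochondria despite being inactive. The oligomeric Ash tag has the same effect.

For localization, proceed as follows.

1. Judge the need for catalysis using HA or monomeric GFP.
2. Run wild type and C431A with both monomeric and self-associating tags. Wild type alone cannot expose rescue, since it translocates either way.
3. Add A320R to the rescued mutant. Disrupting phospho-ubiquitin binding should abolish recruitment.
4. Score over 100 cells per condition in each of three experiments, including vehicle controls. Phos-tag gels can confirm Parkin phosphorylation.

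For the E2s, use self-association deliberately. Their contacts are brief, so even true partners can look diffuse with GFP.

1. Coexpress Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green. Ubiquitin transfer is blocked, and multivalent binding holds the partners in foci.
2. Retain each E2's catalytic cysteine, since loaded ubiquitin stabilizes binding. Delete transmembrane anchors, which can distort organelles.
3. Image before and after depolarization, as some fusions are nuclear or punctate at baseline. For each cell, divide green intensity overlapping a mitochondrial marker by total green intensity.
4. Include Azami-Green alone and binding-defective UBE2L3 F63R as negative controls.
5. Verify that each hit loads ubiquitin, then test ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions. Some binders support little activity.

The evidence for tag rescue comes from overexpression in one cell line, so let the paired constructs confirm it in yours. Translocation alone does not establish normal kinetics or restored mitophagy.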